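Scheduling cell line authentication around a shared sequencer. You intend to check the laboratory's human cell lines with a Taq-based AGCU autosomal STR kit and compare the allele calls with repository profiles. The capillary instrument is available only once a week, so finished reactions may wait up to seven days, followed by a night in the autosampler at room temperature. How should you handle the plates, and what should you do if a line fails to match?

The usual practice is to refrigerate the plate, then reheat and reinject any doubtful well, but neither step deals with Taq that is still active after cycling. In AGCU's Y43CS Y-STR kit, a peak about one base too long reaches up to a third of the allele's height within a week at 4°C. Within days at room temperature it takes over susceptible alleles, leaving clean peaks called as microvariants or off-ladder. Reheating does not remove it. Kits differ, and a shared manufacturer does not settle whether yours does this.

To prevent the shift, freeze products at −20°C as soon as cycling ends. Alternatively, add EDTA to about 3 mM final or 30 µL formamide per 10 µL product. Do not lengthen the final extension, which increases this peak.

To test your storage, inject a control immediately. Rerun an untreated aliquot after seven refrigerated days and a warm night, beside one stabilized at the outset. Accept that schedule only if both match the first trace.

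Meanwhile, freeze every waiting plate, and reamplify any mismatched line typed from unprotected product before discarding the culture.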